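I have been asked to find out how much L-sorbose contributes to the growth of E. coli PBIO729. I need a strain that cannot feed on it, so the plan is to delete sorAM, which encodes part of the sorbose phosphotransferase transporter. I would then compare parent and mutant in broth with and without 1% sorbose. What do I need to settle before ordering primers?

The target has to change. Without sorAM, PBIO729 still grows on 1% sorbose, presumably importing it through other phosphotransferase systems, so my comparison would make a useful pathway look dispensable. Deleting the reductase gene sorE does stop use. It also makes broth growth worse with sorbose than without, so I cannot attribute the whole deficit to lost food. With another strain or sugar, I would test the transporter mutant and try a pathway-specific enzyme if feeding continued. Here I will delete sorE and measure its sorbose sensitivity separately against plain broth.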